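Repetition reveals uncertainty only in the things allowed to vary. Consider force fields, the rules governing atoms in a protein simulation. Repeated runs of one protein, scored one way, may consistently favour one set of rules. Yet another protein can change the order, and a gain in hydrogen bonding may accompany a loss in overall shape. Extra runs sharpen the answer without testing the choices behind it.

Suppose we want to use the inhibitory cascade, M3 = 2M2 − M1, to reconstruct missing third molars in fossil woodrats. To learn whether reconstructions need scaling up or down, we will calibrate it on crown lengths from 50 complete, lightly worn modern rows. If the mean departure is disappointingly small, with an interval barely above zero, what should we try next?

Adding jaws is tempting, but it leaves the definition of size untouched. The jaws correspond to repeated runs, and length to the single score. Simulators also need a wider range of proteins, whereas our immediate gap can be filled with the specimens already in hand.

Widths need not change along a row as lengths do. A larger sample could thus make us confident about enlarging reconstructions whose areas are already too great.

Departure from the cascade can have opposite signs for length and area, and neither has been shown to be the superior measure. The evidence comes from one species, so check the woodrats directly. Take replicate maximum widths on all 50 rows and estimate area as length times width. For each measure, calculate individual values of D = (M3 − 2M2 + M1)/M1 and bootstrap a 95% interval for the mean. State the two directions separately, and apply any correction only to the measure that produced it.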